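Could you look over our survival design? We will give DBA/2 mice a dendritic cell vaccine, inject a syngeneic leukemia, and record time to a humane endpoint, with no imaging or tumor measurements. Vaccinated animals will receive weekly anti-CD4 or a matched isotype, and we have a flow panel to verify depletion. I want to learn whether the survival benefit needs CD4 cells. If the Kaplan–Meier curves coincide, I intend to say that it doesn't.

Your endpoint depends on tumor growth, so an antibody that slowed the leukemia could give back the days lost by removing protective cells. The curves would then coincide despite verified depletion. The concern comes from MOPC315 myeloma, whose growth in vaccinated BALB/c mice appears to be reduced by anti-CD4. It may or may not apply to your leukemia, so plan as follows.

Alongside the vaccinated arms, challenge two unvaccinated arms. Give one weekly anti-CD4 and the other isotype, and apply identical endpoint criteria. Later leukemia endpoints with anti-CD4 would point to restraint that could disguise a loss of protection.

In that event, attempt a transfer, starting with a few mice to learn whether it is feasible. Collect T cells from vaccinated donors and remove CD4 cells from one portion by sorting. Put each portion into its own naive recipients, then challenge them without any depleting antibody.

Write into the protocol now that equal or longer survival after depletion will be reported as leaving the CD4 question open until a counteracting antibody effect is excluded.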